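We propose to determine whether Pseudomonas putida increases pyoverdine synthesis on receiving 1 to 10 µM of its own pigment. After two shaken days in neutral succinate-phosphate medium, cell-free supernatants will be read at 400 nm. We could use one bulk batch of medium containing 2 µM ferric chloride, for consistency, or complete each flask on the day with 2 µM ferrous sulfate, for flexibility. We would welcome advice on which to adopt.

Reviewers often fear that turbidity will distort such readings, but you are removing the cells.

My concern is that the substance being administered is also one that the untreated group can produce. A factor can look dispensable whenever the reference sample has it already. A truncated DNA-unwinding enzyme, for instance, can appear to need no ATP, probably because it brings bound nucleotide with it from purification.

Here the unplanned supply would be pyoverdine secreted by iron-limited controls. Since your additions deliver iron as well, treated cultures could finish below those controls, and you would reject the hypothesis even if it were right.

The two options are therefore not interchangeable. One might expect aeration to erase the difference between the salts, yet 2 µM ferric chloride induces abundant synthesis, while fresh 2 µM ferrous sulfate can leave it repressed for the full two days without a chelator. The same treated endpoint can read as a fall against one control and a rise against the other.

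Adopt the second option, and specify that pyoverdine goes in first, followed promptly by 2 mL per litre of newly dissolved, filtered 1 mM ferrous sulfate. Report synthesis net of the dose. As this behaviour is documented for only one strain, require that your undosed cultures grow while making almost no pyoverdine.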